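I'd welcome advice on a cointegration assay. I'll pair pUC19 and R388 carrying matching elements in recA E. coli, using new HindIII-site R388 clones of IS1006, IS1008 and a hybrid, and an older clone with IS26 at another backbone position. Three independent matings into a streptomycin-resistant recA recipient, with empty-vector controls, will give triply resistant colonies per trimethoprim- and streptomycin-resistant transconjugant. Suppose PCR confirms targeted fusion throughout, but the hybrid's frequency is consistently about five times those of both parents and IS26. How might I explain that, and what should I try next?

In targeted cointegration, an IS26-family transposase acts on matching ends of two elements to fuse their plasmids. Because pUC19 moves only as part of R388, your ratio tracks fusion while normalising for conjugation. Frequency depends on how much transposase is made, how active it is, and how well it engages the ends.

The likeliest explanation is that the hybrid combines parental features that work better together, giving a more active or more abundant transposase. Could the position in R388 be responsible? The hybrid and both parents occupy the same HindIII site, so position cannot explain that fivefold difference. It bears only on the exact ranking against IS26, which your explanation does not need.

Next, align the hybrid with both parents and list the differences in the transposase, promoter and terminal repeats. Make reciprocal segment swaps, then single substitutions, placing each variant in both plasmids. Look for changes that lower the hybrid's frequency and raise a parent's. Measuring transposase levels would then help distinguish greater abundance from greater activity.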